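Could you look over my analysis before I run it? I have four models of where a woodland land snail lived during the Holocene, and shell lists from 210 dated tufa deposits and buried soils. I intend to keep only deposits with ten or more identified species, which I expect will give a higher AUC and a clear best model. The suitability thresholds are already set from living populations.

Your AUC may well go down. Rich deposits can concentrate in predicted-suitable country even when your snail is missing, so the cut can strip out easy true negatives. Specificity and the true skill statistic may then fall while sensitivity and precision improve.

This is only a provisional expectation for snails. First compare the proportions of rich and poor deposits predicted suitable, for presences and absences separately. Next score all 210, and increase the minimum one species at a time towards ten while both classes remain plentiful. Report counts and prevalence, and see whether the four models keep their order.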